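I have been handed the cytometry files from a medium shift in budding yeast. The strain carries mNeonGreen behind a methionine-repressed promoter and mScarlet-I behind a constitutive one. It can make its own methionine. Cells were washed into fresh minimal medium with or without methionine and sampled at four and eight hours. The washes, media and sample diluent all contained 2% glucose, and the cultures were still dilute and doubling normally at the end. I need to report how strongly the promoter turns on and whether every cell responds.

Normally I would divide green by red in each cell, and the weakness of that ratio is that it can respond to intracellular pH. When yeast lose their glucose, some cells acidify strongly. Their mNeonGreen dims while their mScarlet-I stays bright, so they pass for nonresponders. In such an experiment I would want the promoter driving mScarlet-I, with forward scatter as the denominator.

Did these cells ever go without glucose? They had it in the wash, the flask and the sample tube, and they were too dilute to have used it up. Only methionine was withdrawn, and they kept growing. I can expect a uniform, nearly neutral cytosol, so the ratio is the right measure.

I will gate out doublets and budding cells, subtract background from each channel, and calculate green/red for every remaining event. Fold induction will be the median ratio without methionine divided by the median with it, at each time point. If the histograms show a group that stays at the repressed level, I will report it as uninduced.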